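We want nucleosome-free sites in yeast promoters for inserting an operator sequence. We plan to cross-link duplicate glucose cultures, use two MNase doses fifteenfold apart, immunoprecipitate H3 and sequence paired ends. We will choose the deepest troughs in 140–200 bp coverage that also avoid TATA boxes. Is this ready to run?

Best answer: You are treating "nothing of the expected size" as "nothing there". That reading always overlooks genuine but small cases. Mammary culture wells without visible organoids, for example, can contain progenitors whose clones are simply tiny.

Your equivalents are fragile nucleosomes, found at roughly half of yeast promoters. Even the lower dose chops them below your window, so you could put the operator under a particle you never saw.

Keep short fragments through library preparation and alignment. For each dose, make a separate track of those under about 140 bp, normalized to that size class's total. Just widening the window lets intact nucleosomes swamp them. A peak in the light digest that fades in the heavy one indicates a fragile nucleosome, so cross that trough off your list.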